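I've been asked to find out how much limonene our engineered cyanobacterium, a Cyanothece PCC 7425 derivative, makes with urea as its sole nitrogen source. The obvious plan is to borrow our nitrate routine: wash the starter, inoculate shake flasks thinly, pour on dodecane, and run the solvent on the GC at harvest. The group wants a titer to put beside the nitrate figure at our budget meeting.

That titer comes from cells growing beneath the solvent that collects their product, so it includes any harm the solvent does. On nitrate, growth hardly suffers. In thin urea cultures of this strain, dodecane from the start cuts both growth and limonene. Waiting 72 hours softens the loss, perhaps through greater cell density, perhaps through time to adjust to urea. Even then I should expect half the nitrate yield at best, and either the solvent or urea itself might account for the rest. I'll overlay on day 3 and report limonene per culture volume.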